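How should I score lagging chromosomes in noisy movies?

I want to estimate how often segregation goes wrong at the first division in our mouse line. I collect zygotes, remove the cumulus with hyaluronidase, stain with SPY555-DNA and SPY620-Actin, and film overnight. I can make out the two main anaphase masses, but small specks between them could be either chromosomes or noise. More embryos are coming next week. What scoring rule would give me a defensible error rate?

Take the zona pellucida off next week's zygotes before you stain them. Hold them in acid Tyrode's only until it vanishes, wash at once through several KSOM drops, and then add the dyes. Small as these probes are, labeling is said to be much stronger afterward, and no scoring rule can recover a laggard buried in noise. Choose exposure afresh on the stripped zygotes, since your current settings may saturate. Only one lab's qualitative experience supports this, so image some intact siblings at the same unsaturated settings. Start counting once small chromatin bodies stand clear of background.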